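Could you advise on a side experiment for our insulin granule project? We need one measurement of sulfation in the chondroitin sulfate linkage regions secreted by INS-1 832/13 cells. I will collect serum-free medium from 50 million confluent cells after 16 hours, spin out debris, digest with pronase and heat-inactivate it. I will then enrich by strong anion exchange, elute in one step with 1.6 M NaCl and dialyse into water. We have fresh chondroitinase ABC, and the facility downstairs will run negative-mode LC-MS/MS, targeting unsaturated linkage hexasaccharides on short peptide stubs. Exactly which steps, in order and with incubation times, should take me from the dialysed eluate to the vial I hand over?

We should first ask what else is in that eluate. Pronase removes protein and dialysis removes salt, but a single high-salt elution collects nearly every polyanion. Heparan sulfate will stay polymeric and can be filtered away after digestion. Any hyaluronan will give small products distinguishable by mass from our targets, so neither needs its own enzyme.

Nucleic acids are harder to dismiss. If just 2% of our cells lyse overnight, they release about 6 µg of DNA plus RNA, plausibly more than the chondroitin sulfate. Nothing so far deliberately removes them. Long strands could hamper the lyase, while fragments could compete in negative-mode electrospray. With one measurement, a nuclease step is worthwhile, provided we wash out its products while our chains are still large enough to retain.

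Chondroitinase ABC normally leaves the hexasaccharide we want, so overdigestion is little concern, and mild conditions preserve sulfates. The products may be too hydrophilic for C18 cleanup, but volatile buffer makes that unnecessary. They will pass a 10 kDa membrane, and the facility's chromatography can resolve the accompanying disaccharides.

We can be fairly confident in this sequence. Dry, then redissolve in 100 µL of 50 mM Tris, 2 mM MgCl₂, pH 8. Against possible nucleic acid carryover, add 25 U Benzonase (two hours, 37 °C). Wash five times on a 3 kDa filter with 50 mM ammonium acetate, pH 8. Digest the retentate with 50 mU chondroitinase (four hours, 37 °C). Collect the 10 kDa filtrate, lyophilise, and submit in 20 µL water.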